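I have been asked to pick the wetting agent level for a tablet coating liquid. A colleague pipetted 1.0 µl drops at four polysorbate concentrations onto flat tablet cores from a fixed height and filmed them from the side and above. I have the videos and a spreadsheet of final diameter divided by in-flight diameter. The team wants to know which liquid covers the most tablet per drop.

I should check that denominator first. Pipetting surfactant can trap air, perhaps more often in stronger mixtures, so the drop looks bigger and its ratio can fall even as coverage grows. I'll measure settled area A from the overhead footage at one common time and rank on that, since liquid volumes match. Any ratio I report will be √(4A/π)/Dₗ, where Dₗ = (6V/π)^(1/3), or 1.24 mm for my volume V. The bubble evidence is qualitative and comes from one surfactant on leaves, so I'll look through our in-flight frames before blaming air.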